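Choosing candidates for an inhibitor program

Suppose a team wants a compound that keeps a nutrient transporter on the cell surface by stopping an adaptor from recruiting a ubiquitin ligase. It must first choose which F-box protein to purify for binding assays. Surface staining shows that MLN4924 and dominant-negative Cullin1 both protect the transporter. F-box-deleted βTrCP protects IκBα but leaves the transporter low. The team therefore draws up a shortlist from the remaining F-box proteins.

The only evidence against βTrCP here is a failed rescue by a dominant negative. Such a reagent may protect one substrate while missing another dependent target, however much is transfected. The cause and frequency of this behavior are unsettled, but the shortlist could omit the very protein the compound must act on. The other two treatments implicate an SCF ligase, which leaves βTrCP eligible.

Before purification begins, delete both βTrCP paralogs, verify all alleles, and build a separate stable add-back for each. Express adaptor activity in each line as transporter staining without adaptor divided by staining with it. A required ligase shows itself as activity that sinks toward one and is recovered by add-back. The separate lines also reveal which paralog to purify, since adaptors can have a preference, as HIV-1 Vpu does for βTrCP2.

Include a ligase-binding mutant of the adaptor throughout. It should match the wild type in the knockout, unless it has also lost other partners. Activity retained by both suggests a ligase-independent route that the planned compound would leave intact.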